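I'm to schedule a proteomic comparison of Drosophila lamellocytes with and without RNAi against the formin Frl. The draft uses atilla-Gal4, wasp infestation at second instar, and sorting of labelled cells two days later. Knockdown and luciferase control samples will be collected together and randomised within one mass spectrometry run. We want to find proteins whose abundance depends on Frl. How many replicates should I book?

Batch effects would be most people's first concern, but paired collection and a randomised run take care of those.

What I can't yet supply is an effect size, because the draft assumes that a brief spell of silencing amounts to absence of the protein. Molecules made before a hairpin appears stay until they turn over. If many remain, the two groups are nearly alike, and replication just measures that likeness more precisely.

These cells form in about two days, and atilla-Gal4 joins in only during differentiation. I'd probably be sorting cells that still hold some Frl. Downstream changes would be muted, and I could spend the whole budget concluding that little depends on it.

So the driver comes before the booking. I'll use Tep4-Gal4, which I had filed under progenitors but which is also active in lamellocytes, more strongly than atilla-Gal4. It is known to deplete Frl there, whatever share of that is owed to starting early. Since it spares plasmatocytes and is also on in prohemocytes, I'll sort on a separate lamellocyte marker.

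First I'll stain a trial bleed, expecting Frl to fade in lamellocytes and stay in plasmatocytes. The frl knockdown supplies its own visual check by making spread cells stellate, as Rac2 or Cdc42 RNAi would and WAVE or Arp2/3 RNAi would not. Once both checks pass, I'll run a small pilot and set the replicate number from its variance.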